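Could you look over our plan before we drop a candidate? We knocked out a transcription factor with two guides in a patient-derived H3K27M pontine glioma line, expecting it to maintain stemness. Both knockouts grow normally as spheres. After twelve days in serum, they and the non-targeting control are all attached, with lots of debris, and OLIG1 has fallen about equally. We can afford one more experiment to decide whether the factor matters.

Spend it on a serum exposure lasting at least four to five weeks. Day 12 falls within the die-off that controls and knockouts share. The informative event comes afterward, when controls may rebuild floating spheres while knockouts stay flat.

Begin with stocks never exposed to serum, because resistance lingers for roughly ten weeks. Resistant cells are rare, so seed one million dissociated cells per uncoated T25. Use DMEM/F-12 plus 10% FBS with no B27 or growth factors, and include spare flasks for harvests. Run stem-medium cultures alongside, since poor growth there would suggest general unfitness.

Keep the flasks however bad they look. A reasonable, unoptimized routine is to replace half the medium twice a week, spin down and return anything floating, and never split. Image every week.

Your main result is the floating sphere count in week four or five, on a day fixed by a control pilot. Score ten random fields per flask in three independent runs:

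Spheres per flask = mean spheres per field × 25 cm² ÷ field area in cm².

Collect RNA before serum, at day 3 for early effects, and at week 10. Harvest the week 10 spheres and monolayer separately, assaying the factor's protein, OLIG1 and FN1 in each. Adherent controls can switch the factor off, so pooling or aspirating the spheres makes controls resemble knockouts.

Between weeks eight and ten, transfer each fraction into stem medium and into serum. Track viability and sphere formation for about a month, watching for delayed or absent knockout recovery.

If the genotypes separate, add back a guide-resistant copy, accepting that rescue may be incomplete. Also challenge 10 to 20 cultures expanded from one to three cells. Spheres in almost every control culture argue for plasticity rather than a pre-existing subclone.

Few lines have been examined this way. Should your controls remain flat for a few months, treat the test as uninformative.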